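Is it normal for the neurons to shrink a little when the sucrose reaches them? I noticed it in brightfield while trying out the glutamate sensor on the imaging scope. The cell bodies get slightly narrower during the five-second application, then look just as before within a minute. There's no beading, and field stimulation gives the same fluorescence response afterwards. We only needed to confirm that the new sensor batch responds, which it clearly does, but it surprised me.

Yes, that's completely normal. The sucrose solution is hypertonic, so water leaves the cells and they shrink a little, then regain their volume when normal saline returns. That same osmotic shock is what triggers vesicle release. Recovery within a minute, no beading and an unchanged response to field stimulation all indicate healthy neurons, so you can go ahead and use the new sensor batch.

If you ever want to quantify sucrose responses by imaging, bear in mind that shrinkage can shift the focus and move processes out of small regions of interest, changing fluorescence independently of glutamate. It doesn't affect your check, since field stimulation confirms that the sensor works.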